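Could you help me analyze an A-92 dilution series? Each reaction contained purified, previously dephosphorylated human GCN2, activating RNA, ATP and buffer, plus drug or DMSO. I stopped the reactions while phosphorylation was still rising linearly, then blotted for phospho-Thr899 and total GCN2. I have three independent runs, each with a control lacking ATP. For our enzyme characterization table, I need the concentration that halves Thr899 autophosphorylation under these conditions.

Fit an ordinary inhibition curve to your Thr899 signal.

That band can mislead when someone uses it to choose a dose for blocking GCN2 signaling in cells. There, A-92 can stop eIF2α phosphorylation while leaving Thr899 largely intact, so chasing the band leads to overdosing. Labs differ on this, and anyone moving into cells should check phospho-eIF2α with and without stress. Your reactions contain no cells or eIF2α, however, and autophosphorylation is the very activity you want to report. The band is not standing in for anything else, so proceed as usual.

1. Quantify both bands from exposures within the linear detection range, subtracting local background. Saturated bands would understate inhibition.

2. Divide phospho-Thr899 by total GCN2 in each lane to correct for the amount of enzyme loaded.

3. Subtract the ratio for the control lacking ATP. This removes any signal left over from the enzyme preparation.

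4. Divide each corrected ratio by the corrected DMSO ratio from the same run, and multiply by 100 to obtain percent activity.

5. Plot activity against log concentration and fit a four-parameter logistic curve to each run. Check that the data define both plateaus, and extend the series if they do not.

6. Read off the concentration at which each curve crosses 50% of the DMSO activity. This matches the fitted midpoint when the plateaus lie at 100% and zero.

7. Report the geometric mean of the three estimates and their spread, together with the enzyme concentration, ATP concentration and reaction time, since these can affect apparent potency.

Label the table entry as the IC50 for Thr899 autophosphorylation by purified GCN2. The blots you already have are the right measurement for that number.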